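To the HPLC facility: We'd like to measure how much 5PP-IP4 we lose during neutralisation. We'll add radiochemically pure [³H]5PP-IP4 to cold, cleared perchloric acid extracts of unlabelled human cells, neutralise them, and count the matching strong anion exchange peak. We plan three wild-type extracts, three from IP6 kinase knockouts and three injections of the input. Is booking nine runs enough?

Assigning a whole peak to one compound overestimates it if something else detectable arrives alongside. Ribosome researchers face this when a particle possibly produced by cell lysis sediments with true assembly intermediates.

In metabolically labelled cells, it would matter here. Kinase loss greatly shrinks the 5PP-IP4 peak but leaves unidentified counts, and an earlier IP5 peak grows and needs separate integration. Those compounds register only because the cells have made them from tritiated inositol, though. Your cells are unlabelled, so whatever they contribute is invisible to our counter.

Nine runs will do. Subtract ordinary counter background, divide each sample's peak counts by the mean for an equivalent input, and report that as recovery.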